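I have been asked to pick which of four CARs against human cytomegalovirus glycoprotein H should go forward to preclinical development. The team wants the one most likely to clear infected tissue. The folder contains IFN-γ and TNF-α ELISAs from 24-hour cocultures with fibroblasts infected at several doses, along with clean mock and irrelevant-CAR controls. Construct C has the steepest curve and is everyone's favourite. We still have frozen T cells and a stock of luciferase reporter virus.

My choice depends on what those curves measure. Glycoprotein H is on virions too, and wells given more virus will release more. C might simply be the construct most easily triggered by free particles, and the controls would look just as clean. I cannot rank on this alone.

The first job is to remove the fibroblasts. For each construct, I will give 50,000 T cells either no virus or 0.5 to 8 infectious units of purified virions per cell, and assay supernatants at 24 hours. Irrelevant-CAR and non-transduced cells go alongside, with anti-CD3/CD28 as the positive control. A response restricted to the antiviral CARs means they see particles.

I also want qPCR on infected-culture supernatants at every dose, so that I can compare virion-only wells at equal genome counts. Similar cytokine output would mean particles could explain the ELISAs. I will not subtract, because the two stimuli need not be additive.

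The ranking itself needs evidence from the targets. I will choose the coculture day by staining unpermeabilised fibroblasts, since permeabilising also reveals protein that a CAR cannot reach. After six hours of coculture, I will divide supernatant luciferase by that from infected wells without T cells. A ratio above the non-transduced control indicates recent lysis. Virus-free cells displaying the antigen will separately test triggering by cell-bound protein.

Lower viral load will not count as killing, because cytokines alone can reduce it substantially. To check, I will transfer cell-free coculture supernatant to other infected cells, with and without neutralising antibodies against the cytokines.

Lastly, I will put CD19 on the fibroblasts and test a CD19 CAR across infection doses. Falling IFN-γ would point to suppression. Virion stimulation might hide that in our curves, though this is unproven.

I will recommend the construct with the best specific lysis of surface-positive targets, whether or not it is C.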